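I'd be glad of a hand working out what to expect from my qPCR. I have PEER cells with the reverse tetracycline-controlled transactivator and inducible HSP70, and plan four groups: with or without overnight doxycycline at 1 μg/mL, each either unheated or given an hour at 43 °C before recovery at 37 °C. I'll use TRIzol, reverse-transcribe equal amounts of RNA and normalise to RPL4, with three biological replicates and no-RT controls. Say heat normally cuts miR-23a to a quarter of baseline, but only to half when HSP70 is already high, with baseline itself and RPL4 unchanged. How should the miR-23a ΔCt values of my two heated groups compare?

Your heated, doxycycline-treated group should have a ΔCt about one cycle lower than the heated group without doxycycline, meaning twice as much miR-23a.

With ΔCt defined as Ct(miR-23a) minus Ct(RPL4), and near-perfect amplification efficiency, each halving adds one cycle. Falling to a quarter adds two cycles, while falling to half adds one. A baseline ΔCt of 5 would thus become 7 without induction and 6 with it.

Could doxycycline itself shift this? Overnight exposure at 1 μg/mL is a routine, mild induction treatment, and your unheated pair shares the same baseline. It would need an effect specific to heated cells, which there is little reason to expect here.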